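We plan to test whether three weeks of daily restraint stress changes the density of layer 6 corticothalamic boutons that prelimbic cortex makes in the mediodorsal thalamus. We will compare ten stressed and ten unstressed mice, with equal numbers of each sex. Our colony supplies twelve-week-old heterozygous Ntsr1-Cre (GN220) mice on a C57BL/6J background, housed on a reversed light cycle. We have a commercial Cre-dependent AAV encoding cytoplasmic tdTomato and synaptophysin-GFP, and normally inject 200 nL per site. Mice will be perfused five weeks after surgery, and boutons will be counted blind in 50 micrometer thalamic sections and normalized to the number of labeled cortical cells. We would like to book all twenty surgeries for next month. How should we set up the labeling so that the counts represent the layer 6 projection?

The obvious plan is to inject the Cre-dependent virus into prelimbic cortex and let Ntsr1-Cre select layer 6. However, this line's reliability in sensory cortex does not establish its coverage in medial prefrontal cortex, where expression can be sparse, although results with Ntsr1-Cre lines differ between labs. Nothing stated shows that it labels the intended cells in this colony.

Viral spread could compound the problem. Assuming an extracellular fraction of 0.2, an injection of 200 nL could occupy 0.2 mm³ / 0.2 = 1 mm³, about a millimeter across and comparable to prelimbic cortex itself. A severalfold smaller spread might stay inside, so the estimate cannot establish confinement. If neighboring cortex expresses Cre more widely, its axons could dominate the counts. Normalizing to labeled cells corrects for injection yield, but not for labeling the wrong population.

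Retrograde Cre delivery from mediodorsal thalamus is no simple substitute, because layer 5 also projects there. Expression time is not a concern, since five weeks is ample, and blinding addresses counting bias.

The plan should therefore be to hold the twenty surgeries and first run a pilot in about four mice, two of each sex. Inject 50 to 100 nL of reporter into deep prelimbic cortex, place a conventional retrograde tracer in a separate color in mediodorsal thalamus a week before perfusion, and examine at five weeks. Proceed only if tdTomato marks a substantial, consistent share of traced prelimbic layer 6 cells, with few labeled somata in layer 5 or adjacent areas.

Inadequate prelimbic labeling seems more likely than not, although only the pilot can establish that. If it fails, switch to a driver with better prefrontal layer 6 coverage, such as Syt6-Cre, and apply the same test before booking the cohort.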